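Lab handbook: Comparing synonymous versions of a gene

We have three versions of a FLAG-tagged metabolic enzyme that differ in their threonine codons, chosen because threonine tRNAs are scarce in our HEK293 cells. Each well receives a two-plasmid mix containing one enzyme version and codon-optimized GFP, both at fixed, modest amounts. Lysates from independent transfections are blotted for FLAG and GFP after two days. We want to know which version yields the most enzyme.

Each band reflects both plasmid delivery and expression, and GFP tracks the delivery. That correction can fail when a scarce tRNA is overexpressed, because even optimized GFP with almost no matching codons may rise. Our mixes contain no tRNA gene, so normalize as usual.

1. Quantify unsaturated bands, because saturation hides differences.
2. Divide FLAG by GFP in each lane, since delivery varies between wells.
3. Divide each ratio by the reference version's ratio to put the constructs on one scale.
4. Average the independent transfections before ranking, because single wells are noisy.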